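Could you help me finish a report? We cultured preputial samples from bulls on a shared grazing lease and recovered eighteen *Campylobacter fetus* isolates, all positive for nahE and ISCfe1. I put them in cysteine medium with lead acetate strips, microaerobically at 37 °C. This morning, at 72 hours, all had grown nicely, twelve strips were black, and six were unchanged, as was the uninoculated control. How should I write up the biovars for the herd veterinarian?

Tell the veterinarian about the infection today, since either biovar causes bovine genital campylobacteriosis. List twelve isolates as intermedius and six as pending. Expect about a fifth of intermedius isolates to look negative at this stage, however healthy the growth. With twelve already positive, that could account for around half of your six.

Leave those six and the control in a sealed container under the same conditions for another 48 hours. Most slow H₂S producers show themselves by day five. Provided the control stays clean, add any newly blackened ones to the intermedius list.

Then test the remainder with the published L-cysteine transporter PCR, or run it now if you cannot wait. Call a 310 bp band venerealis and a 714 bp band intermedius. If you get 714 bp from a culture with an unchanged strip, go with the PCR and show both results. Without PCR, you can only say presumptive venerealis.

Give the method and reading time in the report. Evidence for the five-day reading is still thin, so keep your readings alongside the PCR results to see how it performs locally.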